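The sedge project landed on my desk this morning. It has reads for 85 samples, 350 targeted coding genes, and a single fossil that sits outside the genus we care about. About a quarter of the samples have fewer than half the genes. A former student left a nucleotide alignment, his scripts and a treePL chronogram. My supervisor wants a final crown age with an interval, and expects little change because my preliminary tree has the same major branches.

I cannot promise that yet. The age is approximately the fossil's age multiplied by crown depth over calibrated node depth, and identical branching says little about those depths. Realigning outgroups or dropping sparse samples might shift the answer by a third or more. Bootstrapping his matrix would just repeat his choices in every replicate.

First I'll reproduce his run. Then I'll add a codon-aware alignment of the same data and filter both at 15%, 50% and 80% of genes per sample, protecting the taxa that anchor the two nodes. All six get new branch lengths, their own cross-validated smoothing and dated bootstraps, with the fossil untouched.

If intervals separate, I'll check depth ratios, outgroup columns and long tips, then isolate each step on shared taxa. Afterwards I'll vary the fossil age and clock model on the best-quality version and both extremes.

My supervisor will get the full table, headed by the sensitivity range. Too little is known to guess the direction beforehand, so today's message is that the date could move considerably.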